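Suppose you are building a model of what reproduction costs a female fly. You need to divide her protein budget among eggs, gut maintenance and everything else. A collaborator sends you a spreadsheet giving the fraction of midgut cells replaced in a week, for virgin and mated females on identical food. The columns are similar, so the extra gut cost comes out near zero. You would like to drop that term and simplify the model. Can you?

Those numbers come from flies that spent a week eating whatever grew in their vials. The mated females had larvae stirring the food. The virgins had none, and that is our best guess for why their food sometimes becomes coated in microbial slime. A gut stressed by microbes replaces cells faster. So one column may reflect mating and the other stress, and subtracting them can erase a real cost.

Read the virgin column by itself. An undisturbed midgut needs about a month to renew, so extensive replacement in a week should worry you. Next, ask your collaborator what the food looked like. If nobody knows, have them set up virgins again and watch daily.

If slime shows up, request new measurements with both groups on twice the Nipagin, going from 1.5 to 3 g/L, with matched solvent and fresh food every day or two. That recipe is laboratory know-how, so they should check that it clears the film and spares survival and laying.

Fit your model to the clean data. Drop the term only if the confidence interval across vials excludes a cost large enough to matter.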